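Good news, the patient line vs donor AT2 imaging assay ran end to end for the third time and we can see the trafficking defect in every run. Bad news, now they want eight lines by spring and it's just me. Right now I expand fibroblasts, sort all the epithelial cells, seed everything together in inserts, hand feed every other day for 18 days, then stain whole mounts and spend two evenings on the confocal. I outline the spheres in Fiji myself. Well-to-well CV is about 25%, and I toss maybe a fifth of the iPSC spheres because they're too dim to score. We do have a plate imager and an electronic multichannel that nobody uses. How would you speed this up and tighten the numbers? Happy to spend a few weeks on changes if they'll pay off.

I'd automate imaging and scoring first. Train Cellpose or ilastik on your existing outlines, and check whether the plate imager detects the defect in your stained samples. If it can't resolve trafficking, use it for counts and run saved positions unattended on the confocal.

Next, spend one run comparing inserts with feeder-free, 96-well glass-bottom cultures, using your current patient and donor pair. Established iAT2s don't need fibroblasts, and MRC5 feeders can lower their SFTPC within a week, which may explain your dim spheres. Lines may differ, so stain for SFTPC and the transitional marker KRT17. Start iAT2s at around 400 cells per microliter in 10 microliters of Matrigel, in CK+DCI, and read at days 7, 10 and 14. Primary cells do need feeders in that medium, so freeze one large batch and seed them earlier to finish together. Feed slowly with the multichannel and fill edge wells with PBS. Include a corrected or healthy iPSC line grown like the patient's, so that culture differences can't pass for the defect.

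Sort on an SFTPC reporter or CPM for iPSC cells, and HTII-280 for primary cells. Sorting all epithelium admits other lineages, which may explain both the dim spheres and some of your CV. Dimness could also be poor antibody penetration or the phenotype itself, so outline spheres on a nuclear stain, score trafficking as a ratio within cells, and report exclusions by line.

Switch if the effect holds and the CV falls, ideally to about 15%. Meanwhile, start banking all eight lines, since differentiation will probably set your schedule. Then run staggered batches with a shared control, four to six wells per line, and three independent runs.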